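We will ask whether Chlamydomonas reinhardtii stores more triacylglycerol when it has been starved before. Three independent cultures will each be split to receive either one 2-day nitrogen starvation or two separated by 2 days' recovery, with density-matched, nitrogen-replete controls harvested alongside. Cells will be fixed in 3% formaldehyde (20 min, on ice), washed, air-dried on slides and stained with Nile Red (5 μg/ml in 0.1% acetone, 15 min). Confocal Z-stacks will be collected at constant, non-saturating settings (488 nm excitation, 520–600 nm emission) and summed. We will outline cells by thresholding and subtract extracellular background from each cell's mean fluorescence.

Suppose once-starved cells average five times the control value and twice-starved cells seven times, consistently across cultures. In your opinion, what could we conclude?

If this result misled you, the step your replete controls could not check would be the conversion of fluorescence into triacylglycerol, since starvation also changes pigments and membranes. Chlorophyll is the obvious suspect, but it emits near 680 nm, well outside your window, and it declines during starvation. Nile Red in polar membranes emits mostly further to the red, with only a tail below 600 nm. To explain the gap between your starved groups, these backgrounds would have to rise by twice the entire control signal. That is unlikely, and seeing the signal concentrated in droplets in your existing stacks would largely dispose of it.

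A second possibility is that cell geometry changes the number. Mean fluorescence in a summed projection measures signal per unit area, so flattening on drying or a difference in cell size could shift it. Spreading alone would need to leave the twice-starved cells with roughly 30% less area for the same lipid content. Identical handling makes that unlikely, and your outlines already give you the area and integrated intensity needed to check.

The remaining question is whether lipid from the first starvation survives into the second. Chlamydomonas generally mobilises most of its stored triacylglycerol within a day or two of nitrogen resupply, while division dilutes the rest. Even with simple addition, about half of the first increase would have to persist to explain your difference, which is unlikely if the cultures regreened and grew.

I would conclude that previously starved cells accumulate more neutral lipid, in this alga mainly triacylglycerol, with about 40% more Nile Red signal than cells starved once. Report that as a relative fluorescence difference, since it is not a calibrated mass ratio. To go on and claim a starvation memory, sample at the end of recovery to confirm the return to baseline, and use lipid extraction with TLC and GC if you want absolute amounts.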